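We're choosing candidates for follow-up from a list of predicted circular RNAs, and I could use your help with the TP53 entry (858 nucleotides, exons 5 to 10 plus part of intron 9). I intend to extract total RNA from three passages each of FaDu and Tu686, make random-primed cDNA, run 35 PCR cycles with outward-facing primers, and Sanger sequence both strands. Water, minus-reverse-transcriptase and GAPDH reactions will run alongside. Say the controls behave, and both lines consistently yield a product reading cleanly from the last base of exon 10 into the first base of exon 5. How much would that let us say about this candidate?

You could say that both lines express RNA carrying the predicted exon 10 to exon 5 back-splice junction, which makes this a good candidate for follow-up.

Could rearranged DNA or an artefact mimic it? Genomic template would also amplify without reverse transcriptase, and a transcribed duplication would have to be present in two independent lines. Template switching is unlikely to hit the exact splice boundaries repeatedly across six preparations. Back-splicing is much the likeliest explanation.

Report it as a sequence-confirmed junction and move it forward. RNase R resistance and full-length sequencing belong in that next stage, to establish circularity directly and confirm the 858-nucleotide structure, including the intron 9 segment.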